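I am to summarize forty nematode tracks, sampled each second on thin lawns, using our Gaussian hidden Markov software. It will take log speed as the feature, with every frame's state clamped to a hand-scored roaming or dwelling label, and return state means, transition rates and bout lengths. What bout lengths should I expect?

A prescribed distribution makes me ask what will absorb its errors. In neutron scattering, assuming too simple an oil-water boundary can inflate the fitted area, probably because a layer is missing. With worms, Gaussian tails ordinarily make outliers look like switches, cutting bouts to seconds.

But that needs a state sequence that the fit can alter, and mine is clamped. However improbable a frame looks, it cannot change its label. Transition rates will come straight from counting the scored switches.

I expect exactly the bout lengths in the hand scoring. I will run the Gaussian software as it stands and report them alongside the state means.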